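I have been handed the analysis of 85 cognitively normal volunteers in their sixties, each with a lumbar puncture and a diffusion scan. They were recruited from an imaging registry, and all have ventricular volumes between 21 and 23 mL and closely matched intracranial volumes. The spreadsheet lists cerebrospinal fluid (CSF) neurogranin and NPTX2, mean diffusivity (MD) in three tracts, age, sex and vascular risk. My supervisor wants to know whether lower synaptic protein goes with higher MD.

Before fitting anything, I ask whether something could move both measurements at once. In people this age, I would normally think of the ventricles. When they range from small to very large, the larger ones may dilute CSF proteins and also raise apparent MD by mixing fluid into white matter voxels. That can produce the very negative slope we are looking for, even after thresholding on anisotropy.

For that to happen, though, ventricular size has to differ between people. These volunteers all fall within 2 mL of one another, with similar head sizes. There is practically no variation to drive the slope, and a term for head-size-adjusted ventricular volume would have nothing useful to remove. The ordinary regression is the right analysis, so I will proceed as follows.

1. I will check the assay duplicates and plate controls, and inspect the scans for motion and poor registration. Exclusions will be settled before I look at any associations.
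2. I will confirm that tract MD was averaged the same way in everyone, using our usual fractional anisotropy threshold of 0.25.
3. I will fit MD ~ protein + age + sex + vascular risk for each protein and tract, which makes six models.
4. I will inspect the residuals for curvature, unequal spread and influential participants.
5. I will correct for the six tests and report every coefficient with its confidence interval, including any near zero.

If the slopes are negative, I will report that lower synaptic protein is associated with higher white matter diffusivity in this group. The methods section will give the range of ventricular volumes so that readers can see whom the result applies to. With only one visit per person, I will make no claim about which change comes first.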